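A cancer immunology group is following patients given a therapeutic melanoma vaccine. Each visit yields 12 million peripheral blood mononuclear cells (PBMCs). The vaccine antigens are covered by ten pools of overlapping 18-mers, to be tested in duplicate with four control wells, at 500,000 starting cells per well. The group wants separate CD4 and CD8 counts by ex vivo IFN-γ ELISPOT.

A spot requires a responsive T cell and a cell presenting its peptide. CD8 cells carry HLA class I, so they can probably present to one another. Even on beads, they give about as many spots as CD4-depleted PBMCs. Bead-bound CD4 cells lose roughly two-thirds of their spots, possibly for lack of accessory cells.

It follows that one anti-CD8 separation supplies both assays. Splitting N cells for two depletions gives each assay N/1,000,000 wells, here 12. Keeping both fractions gives N/500,000, the 24 required.

Rock the PBMCs with five to ten anti-CD8 Dynabeads per expected CD8 cell for 20 minutes at 4°C. Separate magnetically, clear the unbound CD4 fraction again, and wash the bound cells twice. Resuspend each fraction in 2.4 ml and plate 100 µl per well for 24 hours.

CD8 responses to 18-mers need 3.3 µg/ml per peptide. That dose can cut CD4 counts about threefold, so give those wells 0.33 µg/ml.

Evidence is thin for the CD4 losses and for faint CD8 responses. Titrate both fractions in known responders, and check bound cells against CD4-depleted PBMCs.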